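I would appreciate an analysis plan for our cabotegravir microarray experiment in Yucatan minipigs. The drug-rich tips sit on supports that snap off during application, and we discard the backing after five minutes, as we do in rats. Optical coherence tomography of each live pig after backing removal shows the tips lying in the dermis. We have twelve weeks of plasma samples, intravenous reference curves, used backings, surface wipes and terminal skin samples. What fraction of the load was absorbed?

You can use the standard calculation. Short wear is a concern when poorly soluble tips have to hydrate before they separate, which can take days in living minipig skin. Early removal then carries the dose away. Your tips separate mechanically, and your scans place them in the dermis with the backing already gone, so five minutes is sufficient.

First, calculate each animal's area under the plasma curve (AUC) by the trapezoidal rule. Extrapolate the tail only if the terminal decline is well defined.

Next, compute F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose). Multiplying F by the load gives the absorbed amount. If absorption is still continuing at week twelve, use deconvolution against the intravenous curves and report the fraction absorbed up to that day.

Finally, assay the terminal skin for remaining depot, and the backings and wipes for drug left outside. Present individual values alongside their mean and spread. There is no reason to repeat the experiment with longer wear.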